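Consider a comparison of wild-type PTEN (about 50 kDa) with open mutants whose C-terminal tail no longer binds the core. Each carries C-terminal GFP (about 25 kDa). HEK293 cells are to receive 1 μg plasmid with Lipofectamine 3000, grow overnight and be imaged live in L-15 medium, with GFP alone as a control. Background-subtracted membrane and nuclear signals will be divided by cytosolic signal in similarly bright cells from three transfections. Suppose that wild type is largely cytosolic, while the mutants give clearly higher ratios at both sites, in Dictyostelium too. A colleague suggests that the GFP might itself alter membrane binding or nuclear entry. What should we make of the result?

GFP takes PTEN from about 50 to 75 kDa, which could slow passive nuclear entry, and it sits beside the regulatory tail. However, every construct carries the same tag in the same place, so to create this difference it would have to act selectively on the mutants. Added bulk would hinder their nuclear entry, and GFP has no appreciable membrane affinity of its own, which the GFP-only cells check. If the tag prised the tail away from the core, it would make wild type resemble the mutants and narrow the gap, yet wild type remains cytosolic.

Comparing similarly bright cells makes expression level an unlikely explanation, and the same pattern in Dictyostelium argues against a peculiarity of HEK293 cells. The tag might shift the absolute ratios somewhat, but it does not plausibly explain the contrast.

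We should take the result at face value: releasing the tail from the core increases PTEN's localization to both the plasma membrane and the nucleus.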